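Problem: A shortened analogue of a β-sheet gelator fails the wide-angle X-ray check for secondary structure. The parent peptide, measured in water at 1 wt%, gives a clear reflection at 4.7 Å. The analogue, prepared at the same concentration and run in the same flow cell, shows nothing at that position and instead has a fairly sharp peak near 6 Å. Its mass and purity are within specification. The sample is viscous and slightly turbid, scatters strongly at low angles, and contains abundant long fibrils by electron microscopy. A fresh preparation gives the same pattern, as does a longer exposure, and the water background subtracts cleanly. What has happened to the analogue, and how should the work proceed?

The analogue has assembled, and my best bet is that it is still β-sheet, but shortening it has changed how it packs. Reflections depend on the whole lattice, so obliquely packed strands can remain 4.7 Å apart without giving a peak there. The 6 Å peak may be the spacing between stacked sheets, even though it falls below the usual 8 to 12 Å. That assignment is tentative, and one peak cannot exclude a different, non-β arrangement.

First run FTIR on both peptides at 1 wt% in D₂O, using CaF₂ windows and a 50 µm spacer. Remove any TFA beforehand by freeze-drying two or three times from about 10 mM HCl, since it absorbs near 1673 cm⁻¹, then restore the original pH and confirm that fibrils still form. Match the X-ray sample's age and counterion, repeating the scattering if necessary, since both can affect packing. A strong, narrow band at 1615 to 1635 cm⁻¹ supports β-sheet, even alongside a disordered component. A band only at 1640 to 1655 cm⁻¹ points to another conformation. CD can help, although turbidity and aromatic residues distort it.

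Also exclude flow alignment. Long fibrils in a viscous sample orient during loading, placing the 4.7 Å reflection along the flow direction and the lateral packing peaks across it. A detector covering only one sector can miss the former every time. Look for anisotropy in the 2D low-angle image, check the wide-angle coverage and mask, and remeasure with the cell or a capillary turned 90° about the beam. If 4.7 Å appears, geometry was the problem.

Fit both low-angle curves with an elliptical cylinder model. A larger cross-section or bundling in the analogue would support altered packing and could explain the turbidity.

To assign the 6 Å peak, dry a droplet between two wax-tipped capillaries and collect a 2D pattern from the resulting stalk. An equatorial 6 Å reflection supports closely stacked sheets, especially with arcs at 4.4 to 4.8 Å on or near the meridian. Compare with a wet pellet, because drying can change the packing. If it remains ambiguous, solid-state NMR is the fallback.

Meanwhile, keep the batch and record it as fibrillar, with β-sheet not excluded. If FTIR confirms β-sheet and 4.7 Å stays absent, report differently packed β-sheet fibrils. If it proves non-β and the project needs the parent's structure, restore the deleted residues stepwise.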